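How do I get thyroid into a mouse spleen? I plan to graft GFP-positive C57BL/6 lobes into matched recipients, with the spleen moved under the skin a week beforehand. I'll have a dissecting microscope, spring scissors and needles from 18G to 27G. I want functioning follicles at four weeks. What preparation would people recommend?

Best answer: The key choice is how far to subdivide something that must stay organised to work. Smaller bits are easier to supply by diffusion, but a greater share of each lies beside a damaging cut.

The spleen restores perfusion in about two days, so damage probably counts for more. If you mince to 0.2 mm for oxygen's sake, you may find no graft at four weeks, whereas 0.5–0.7 mm pieces can keep intact follicles.

Go as large as is safe. Cut each lobe into about three and trim to 0.7 mm. Load 1.5 mg in 75–100 µL of 0.75% hyaluronic acid and inject through a 20G needle. Don't trim further to match its 0.6 mm bore, since the pieces are soft. If pilot mice bleed, use 0.5 mm and 23G. Success with this varies by lab, so include an equal mass of fine mince in your pilot and compare follicle counts.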